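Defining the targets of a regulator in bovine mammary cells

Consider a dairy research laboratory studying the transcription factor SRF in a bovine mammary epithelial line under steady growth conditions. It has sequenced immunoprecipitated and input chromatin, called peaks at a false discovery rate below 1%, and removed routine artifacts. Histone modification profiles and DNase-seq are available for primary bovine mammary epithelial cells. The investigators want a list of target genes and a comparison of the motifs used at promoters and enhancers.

The decisive step is to retain only peaks that overlap open chromatin. Statistical significance against input does not measure how often peaks will validate. A quarter or more may lie in closed regions, and for a factor that binds accessible DNA these largely fail retesting. Because most are distal, keeping them chiefly inflates enhancers and their supposed targets.

1. Obtain DNase-sensitive regions from the same or a closely related cell type. The primary cells serve here.

2. Represent each peak by its most enriched window of about 250 bp. Keep windows that directly overlap a sensitive region and store the others separately. Treat any factors being compared identically.

3. Draw 1,000 size-matched random region sets from input read positions. The real overlap should far exceed theirs.

4. Count losses separately for distal peaks and promoter peaks, those centered within about 500 bp of a transcription start site. Heavy loss suggests a weak antibody or an unsuitable map.

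5. Randomly select 10 to 15 regions each from retained peaks, dropped peaks, and open regions without peaks. Assay them by qPCR in two independent ChIPs. Divide each input-normalized level by the mean of two negative control regions, and score twofold or more as bound. Only retained peaks should commonly pass.

6. Confirm that dropped peaks have markedly fewer motifs, active histone marks, and partner factor overlaps. If they resemble retained peaks or often validate, reconsider the map or the filter.

7. Assign targets from retained sites, and search promoter and distal sites separately for motifs.

The procedure is unsuitable for pioneer factors, heterochromatin proteins, or conditions that remodel chromatin relative to the map. It sacrifices some real sites. Direct evidence on dropped peaks is limited, and the benefit may shrink with deep sequencing and reproducibility filtering, which makes step 5 worthwhile. Retesting with the same antibody cannot exclude cross-reactivity.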